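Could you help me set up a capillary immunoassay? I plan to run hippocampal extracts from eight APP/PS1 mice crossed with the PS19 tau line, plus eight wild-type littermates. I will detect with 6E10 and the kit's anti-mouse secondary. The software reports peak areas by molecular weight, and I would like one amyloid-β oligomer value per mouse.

Integrate each peak separately, and exclude any near 55 kDa from your amyloid-β value. On conventional 6E10 blots, PS19 hippocampus gives a band there despite having no human APP, so wild-type littermates alone could mislead you. Treat it as something to check for in capillaries. The antibody probably binds human tau, but detection of mouse IgG by the secondary remains possible. If you need that peak, run matched PS19-only extract and capillaries without 6E10. Even when those are blank, count it only once an end-specific amyloid-β antibody confirms it.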